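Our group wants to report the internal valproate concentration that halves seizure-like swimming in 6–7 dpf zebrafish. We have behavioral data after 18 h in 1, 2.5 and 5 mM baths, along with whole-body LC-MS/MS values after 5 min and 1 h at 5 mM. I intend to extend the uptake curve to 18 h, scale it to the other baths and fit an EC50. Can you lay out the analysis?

Measure the 18 h concentrations before fitting anything. An ordinary uptake curve can only rise or flatten, whereas these larvae can lose drug during continuous immersion as uptake or elimination changes. Valproate may roughly triple between 5 min and 1 h, reaching just 2–3% of the bath, and then return to about its 5 min level overnight. Even carrying the 1 h value forward could inflate your EC50 threefold, and extrapolating toward the bath could inflate it more than tenfold. Reports are inconsistent, so establish whether your fish do this.

1. Run the top dose with collections at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Measure the other doses at least at 1 h and 18 h, because fractional uptake can depend on dose. Use pools of six or more on three separate days.
2. Rinse each pool in 1% bovine serum albumin for 15 seconds. Process dipped-and-rinsed larvae alongside them, since a trace of bath can contribute as much drug as the tissue.
3. Calibrate in larval homogenate for internal levels of 0.1–10% of each bath. Multiply tissue concentration by pooled mass / extract volume to find what the vials will contain.
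4. Divide ng/g by 144.2 to obtain µM, assuming 1 g/mL. Use a plateau model only if the points level off.
5. Investigate any loss by checking final bath concentration, pH and metabolites. Score health and baseline swimming as well, because overnight valproate can reduce movement and mimic protection.
6. Record behavior at 1 h and 18 h, and fit each response against concentrations measured at that same time. Add doses if three do not define the curve.

Protection can persist after levels fall, so an overnight effect does not demonstrate accumulation. Report a whole-body EC50 with its exposure time, and make no claim about brain concentration.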